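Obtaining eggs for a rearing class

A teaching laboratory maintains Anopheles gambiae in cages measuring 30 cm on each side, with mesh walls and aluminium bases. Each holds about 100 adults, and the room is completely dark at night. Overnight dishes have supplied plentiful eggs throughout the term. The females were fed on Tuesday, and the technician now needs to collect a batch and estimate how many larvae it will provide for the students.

Use the ordinary overnight collection and leave the room dark. Darkness becomes a concern in walk-in cages with reflective floors. There, females often lay on the metal, probably because it resembles water and the dish occupies a tiny part of the space. Such cages call for a dim lamp directed at a dish near the resting shelter throughout the night.

These cages are only 30 cm across. Every female rests a short flight from the wet paper, and the dishes already yield well. An aluminium base alone gives no reason to add a lamp.

1. Prepare the dishes on Thursday or Friday, two to three days after the blood meal. For each cage, choose a Petri dish that passes easily through the sleeve.
2. Put a water-soaked sponge or pad of cotton wool in the dish and cover it with filter paper. Make sure the paper touches the pad, so that it remains wet until morning.
3. Label the dish with the cage and date, place it flat on the base before dusk and secure the sleeve.
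4. Leave the usual sugar supply in place and allow the lights to follow their normal schedule.
5. Remove the dish the next morning and count the eggs under a dissecting microscope. Keep them moist, because Anopheles eggs tolerate drying poorly.
6. Transfer a counted sample of about 200 eggs to rearing water in a separate container, and put the remainder into larval trays.
7. After three days, divide the number hatched in the sample by the number of eggs sampled. About 85–90% is achievable in an established colony.

The expected number of young larvae is the total egg count multiplied by the hatch fraction. Allow some surplus for losses during rearing if the class needs older stages. The dish count can be used directly in this calculation, and further batches can be collected in the same way.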